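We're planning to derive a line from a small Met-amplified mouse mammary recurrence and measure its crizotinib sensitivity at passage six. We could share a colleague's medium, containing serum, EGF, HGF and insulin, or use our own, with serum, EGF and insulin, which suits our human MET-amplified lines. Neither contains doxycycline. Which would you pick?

One option drops a stimulus that the cells could receive in the animal, and vulnerabilities tend to stay hidden in an unstimulated system. Steroid-weakened zebrafish muscle can look normal until the larvae are warmed, probably because it takes vigorous swimming to pull the fibers loose.

For your cells, the stimulus is HGF, which activates Met. In your own medium they might sit almost still with or without crizotinib, and you would record resistance. By passage six, non-amplified cells might also have taken over.

I'd use your colleague's, with HGF at 250 ng/mL from the day you plate. Whatever your human lines do, amplified cells can need this ligand, and the other ingredients may not compensate. Not every lab finds this, so keep a small culture in your own medium as a check. Compare Met copy number with the tumor's by qPCR. Then give 500 nM crizotinib for three days with and without HGF, judging each against its own vehicle control, provided that control grew.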